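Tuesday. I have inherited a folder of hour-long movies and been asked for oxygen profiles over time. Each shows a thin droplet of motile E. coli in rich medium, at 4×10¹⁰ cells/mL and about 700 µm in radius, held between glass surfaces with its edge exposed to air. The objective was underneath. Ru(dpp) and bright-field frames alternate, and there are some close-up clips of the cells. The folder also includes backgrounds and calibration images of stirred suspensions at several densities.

First I need to know how far oxygen gets. The penetration length is L = √(D·c_sat/(k·n)). With diffusivity 2×10⁻⁵ cm²/s, saturation 1.5×10¹⁷ molecules/mL and uptake 3×10⁵ molecules per cell per second, this density gives about 160 µm. The radius is over four times that, so I expect an anoxic middle.

Cells there will stop swimming and drop onto the glass, right in my light path. Less light means more oxygen with this dye, so I would be assigning oxygen to the very place that has none. The stirred standards lack that layer. A transmitted-light correction may fail too, since it averages over depth. The size of the bias is not established, so I cannot simply subtract it.

My plan is therefore as follows.

1. I will outline the dense core from bright field and confirm in the close-ups that its cells are still.

2. I will redraw it for every frame, since a core can appear within minutes and later erode. This boundary matters most.

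3. I will mask each core as inferred anoxic. Frames without one get converted in full.

4. In the swimming shell, I will subtract background and average by distance from the edge, flagging the crowded band at the interface for possible scattering.

5. With F = I/I_air, and F₀ its anoxic value, I will use c/c_sat = (F₀/F − 1)/(F₀ − 1), or an empirical curve if the standards require one. I will not pin the edge to saturation.

6. Any oxygen totals will come from the shell alone.

The shell should start out roughly L wide, with oxygen near zero at its inner boundary. A rise further in would be the artefact, because glass supplies no oxygen. Actually measuring the core would take something like lifetime imaging.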